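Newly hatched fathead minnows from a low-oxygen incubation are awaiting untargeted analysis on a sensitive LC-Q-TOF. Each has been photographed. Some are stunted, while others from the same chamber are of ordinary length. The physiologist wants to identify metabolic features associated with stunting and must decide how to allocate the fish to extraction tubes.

Suppose stunting shifts a metabolite by d, and stunted fish supply a fraction p of a tube's tissue. The mixture shifts by only p × d, with individual identities lost.

Mixing is therefore worthwhile only if it improves detection. Yet features already measurable in one fish are not counted again in ten, so coverage can plateau.

Hence, extract each photographed fish separately in 500 µL of 80% isopropanol, pooling only for quality control. One zebrafish larva can reach that plateau, but reports conflict, so first compare filtered counts from one, two and ten minnows.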